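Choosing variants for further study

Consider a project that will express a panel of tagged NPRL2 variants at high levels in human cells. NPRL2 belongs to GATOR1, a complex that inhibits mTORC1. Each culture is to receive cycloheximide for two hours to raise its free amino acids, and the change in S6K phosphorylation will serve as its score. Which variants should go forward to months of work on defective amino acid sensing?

The shortlist is only useful if the score reflects amino acid sensing, and this score cannot establish that. Arresting translation prevents the renewal of all short-lived proteins. Overexpressed tagged NPRL2 can disappear within a few hours, so the assay may remove the very variants being compared. Whether this loss activates mTORC1 remains open. Only surplus NPRL2 lacking its partners may be unstable, with the kinase responding to amino acids or to the loss of another inhibitor, such as REDD1.

Direct add-back is the first assay to try. For each variant and the wild type, begin with 50 minutes of amino acid starvation followed by 10 minutes of restoration, keeping matched cultures starved. Omit cycloheximide throughout. Calculate phospho-T389 divided by total S6K for each sample, and blot the tag to check that expression is comparable.

The assay measures recovery from starvation, so inspect both values. A variant that stays active during starvation differs from one that fails to recover. Advance those whose starved or restored signals reproducibly depart from the wild type at similar expression.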